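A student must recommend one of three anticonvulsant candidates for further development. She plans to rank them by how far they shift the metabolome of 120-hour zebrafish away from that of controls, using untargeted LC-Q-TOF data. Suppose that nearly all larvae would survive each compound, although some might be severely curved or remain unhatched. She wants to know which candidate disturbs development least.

Most people would first put ten larvae in each tube and rank the group averages.

**1. Why could that ranking mislead her?**

Badly affected larvae are metabolically unlike their exposed siblings. A compound that seriously harms a few could therefore produce the same average as one that slightly affects all. The extra animals need not even buy more features, as a single larva can match ten in the approximate number passing quality filters.

**2. What should she establish before the screen?**

Findings on coverage are mixed across labs, so she needs her own comparison. From one clutch, she should prepare roughly five individuals and five pools of ten, with blanks, replicate injections and dilutions for both. If individuals retain the features and metabolites she needs with acceptable precision, each replicate should be one larva. If not, it should be the smallest sufficient pool of one phenotype.

**3. Assuming individuals pass, how does she reach a recommendation?**

She exposes embryos in separate wells with sibling controls, scores morphology, hatching and survival, and individually freezes 8–12 survivors per condition, both normal and abnormal. Each is freeze-dried, bead-milled in 500 µL of 80% isopropanol and centrifuged. Reversed-phase takes a 20 µL injection, and HILIC takes 4 µL.

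Every batch carries blanks, pooled reference aliquots at one larva equivalent, and reference dilutions spanning 50–200%. A feature stays only if its reference median reaches 2.5 times the blank median, its dilution slope is positive with R² above 0.64, its reference relative standard deviation is under 60%, and it is detected in at least 80% of both dilution and biological samples.

She divides by the batch's reference median, then by the same-clutch control median, and labels a principal component plot by phenotype to see whether severe cases account for each shift. She then advances the candidate with the fewest abnormalities among all scored embryos and the smallest individual metabolic shifts.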